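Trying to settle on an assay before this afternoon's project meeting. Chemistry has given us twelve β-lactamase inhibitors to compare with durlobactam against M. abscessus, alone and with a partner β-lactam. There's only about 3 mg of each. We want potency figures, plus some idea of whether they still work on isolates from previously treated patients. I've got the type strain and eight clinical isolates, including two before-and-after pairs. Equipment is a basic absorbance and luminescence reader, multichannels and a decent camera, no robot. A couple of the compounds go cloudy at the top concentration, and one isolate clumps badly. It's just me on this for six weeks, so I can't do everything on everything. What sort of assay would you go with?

I'd use 96-well broth microdilution with a resazurin endpoint for potency, plus agar dilution for the before-and-after pairs. You can photograph resazurin and read it by absorbance at 570 and 600 nm, and it copes with cloudiness and clumps better than turbidity does. The pairs need agar because acquired durlobactam resistance can barely show in broth. Your compounds may or may not behave likewise.

Use 100 µL of cation-adjusted Mueller-Hinton, 5 × 10⁵ CFU/mL and 30°C. Once controls have grown, usually by day three, add resazurin overnight. Make 20 mg/mL DMSO stocks if soluble, keeping final DMSO below 1%. A broth series from 64 mg/L uses only about 13 µg, so 3 mg is plenty.

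Spend week one setting up, then two weeks testing all twelve plus durlobactam on the type strain, alone and with fixed imipenem at a quarter of its MIC. Make imipenem fresh because it decays. Amoxicillin is the better partner for isolating β-lactamase inhibition. Report MICs and the lowest concentration that makes the partner work, from three independent runs.

Take the best three plus durlobactam into all eight isolates for weeks four and five, with each pair on one plate. Also test these compounds alone against both pairs and the type strain on 7H10 agar, 0.5 mL per well in 48-well plates, from 1 to 128 mg/L plus drug-free wells. Spot 15 µL at OD600 0.05 and read after five days at 37°C. Two runs take about 1.3 mg of each. Keep week six for repeats or checkerboards on the winner. Trust shifts of fourfold or more, remembering that two pairs give only a hint.

Include cell-free compound wells and exclude precipitated concentrations. Vortex the clumper with glass beads, let it settle and use the upper suspension. If it stays erratic, try ATP luminescence.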